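Moss stays behind when you weed an outdoor pot of grass. Add up the soil's fungal "plant pathogen" reads, and you may think a treatment has changed disease pressure on the grass, when the difference comes from one fungus that probably lives on the moss.

Or take a bottle of arginine-rich histone, traditionally called H3. Core histones purify together, and much of the powder can be H4 and H2 variants, so weighing it exaggerates your H3 dose. In each case, we have named a mixture after the member we care about.

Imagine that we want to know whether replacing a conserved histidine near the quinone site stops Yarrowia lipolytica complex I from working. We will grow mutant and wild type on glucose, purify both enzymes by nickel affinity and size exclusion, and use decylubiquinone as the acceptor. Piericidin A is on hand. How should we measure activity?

You might reach for NADH, but its disappearance is another mixed total. The overlooked moss fungus corresponds to NDH2, Yarrowia's alternative NADH dehydrogenase. Like the extra histones, it can stay with our protein during purification, in amounts that differ between batches. It could supply virtually all of a dead mutant's rate, and since piericidin doesn't touch it, we would announce an active, resistant enzyme.

We can't sort an absorbance trace afterwards as we can sort reads, so we must choose a selective donor beforehand. It happens that complex I oxidizes deamino-NADH and NDH2 essentially doesn't. Start the reaction with 200 µM, with and without 1 µM piericidin, and run NADH in parallel to expose contamination. Measure inhibited wild type as your baseline, and show that the mutant exceeds it before dividing by complex I content.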